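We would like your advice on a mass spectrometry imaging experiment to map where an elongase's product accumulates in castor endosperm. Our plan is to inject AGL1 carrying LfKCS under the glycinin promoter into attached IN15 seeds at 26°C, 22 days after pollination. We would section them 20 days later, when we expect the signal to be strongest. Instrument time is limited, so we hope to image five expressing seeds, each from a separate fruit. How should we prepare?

Your schedule would leave almost nothing to section, because nearly all seeds injected that young abort within 20 days. Tag flowers at pollination and inject at about 40 days, accepting that half the fruits or slightly more will still be lost.

To get five at the final harvest, divide five by the surviving fraction times the expressing fraction. Assuming 0.4 and 0.6, that means 21 fruits. Inject further sets for the earlier dates below, along with empty-vector fruits of the same age.

Do not count on the oldest samples giving the strongest signal. With this construct, a severalfold increase in a trace fatty acid at day five can be gone by day 20, and imaging cannot map an increase that is no longer there. Freeze seeds at 5, 10 and 20 days, confirm expression, and compare each set with its own controls. Only the late set can tell you whether an early pattern persists.

Inject at 40 days and divide your instrument time among those three harvests.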